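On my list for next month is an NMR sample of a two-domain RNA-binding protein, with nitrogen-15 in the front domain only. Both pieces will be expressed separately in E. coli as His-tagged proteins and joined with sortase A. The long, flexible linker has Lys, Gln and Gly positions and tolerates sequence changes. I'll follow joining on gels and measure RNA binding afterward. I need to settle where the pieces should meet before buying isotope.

A labeled fragment ending in a flexible linker reminds me of the trouble with Mxe GyrA thioesters. There, Lys, Arg or Gln just before the intein often costs about half the fusion inside the cells, while Gly yields well despite its reputation. That is known from one protein, may be an effect of site, and differs between labs. If I were taking that route, I'd check several junctions myself, with Gly among them.

But these pieces will be joined by sortase. Neither construct contains an intein, and the joining enzyme won't meet them until they are purified. There is no intein cleavage to screen for, so the enzyme's ordinary recognition rules should set the junction.

First, I'll choose an exposed part of the linker, clear of both folded domains, where installing the recognition motif changes the fewest residues.

Second, I'll put that motif near the C terminus of the front domain, with the His tag after it. The back domain needs a free N-terminal glycine, which I'll expose by removing its tag with a protease. That glycine is there because sortase uses it as the nucleophile.

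Third, I'll express and purify both pieces and confirm their masses.

Fourth, I'll run the usual small reaction with unlabeled material and His-tagged sortase in calcium-containing buffer. I'll follow it by gel to choose a stopping point, since the reaction is reversible and the product still contains the motif.

Fifth, I'll pass the mixture over nickel resin to remove the enzyme and unreacted front domain, then isolate the joined protein by gel filtration.

Finally, I'll compare its RNA binding with that of the wild type, as I would after any linker change.

I'm ordering the standard sortase constructs, with the junction placed where the motif fits best.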